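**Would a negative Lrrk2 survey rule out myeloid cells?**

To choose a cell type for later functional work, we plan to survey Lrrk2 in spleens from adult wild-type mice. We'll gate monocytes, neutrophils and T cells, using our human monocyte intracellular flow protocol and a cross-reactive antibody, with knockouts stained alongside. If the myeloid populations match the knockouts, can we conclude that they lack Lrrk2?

**Best answer**

Nonspecific staining is what most people would query, but your knockouts account for it. The weak point is letting a sensitivity that suffices in one setting decide presence or absence in another. Anything below threshold looks equally empty. Yeast with partly restored wall chitin can look unrestored on a standard dye plate, yet score positive on another medium, possibly because they make more chitin there.

Your potential weak positives are the mouse cells. In culture, mouse macrophages carry around 20% of the human amount of LRRK2. A match with knockouts could therefore make you discard cells that really express it.

So no, you couldn't conclude absence. Native Lrrk2 is probably just too scarce for this stain, and shopping for clones may not help. Survey BAC transgenics instead (JAX 012466), where the gene's own promoter drives unmutated mouse Lrrk2 to human-like levels in macrophages. Keep the knockouts, add a few nontransgenic littermates, and subtract knockout medians within each population. Label that survey as overexpression, and confirm native protein in your chosen population by immunoblotting sorted wild-type cells.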